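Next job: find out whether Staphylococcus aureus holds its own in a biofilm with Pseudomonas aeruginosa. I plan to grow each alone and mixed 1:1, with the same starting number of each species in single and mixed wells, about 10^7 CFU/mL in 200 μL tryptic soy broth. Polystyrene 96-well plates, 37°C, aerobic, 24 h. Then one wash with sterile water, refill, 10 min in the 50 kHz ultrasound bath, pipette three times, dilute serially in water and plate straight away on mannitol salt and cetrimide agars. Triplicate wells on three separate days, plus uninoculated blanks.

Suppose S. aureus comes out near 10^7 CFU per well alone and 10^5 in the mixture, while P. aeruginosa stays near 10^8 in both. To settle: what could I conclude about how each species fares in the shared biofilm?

Let's ask what plate counting was built for: suspensions of healthy, separate cells, each able to form one colony. We are giving it a biofilm, so we need the cells to come off, come apart and grow on selective agar. Above all, we need recovery of each species to be similar from single and mixed wells.

First, could sonication distort the counts? Ten minutes in a bath, through a polystyrene plate, is mild compared with probe disruption, and staphylococci have particularly tough walls. Some cells will stay attached or clumped, so absolute counts will run low. But to create our result, recovery of S. aureus would have to be a hundred times worse in the mixture while recovery of P. aeruginosa stayed the same. A difference of a few fold is plausible, but a hundredfold is unlikely, especially since S. aureus also clumps when alone.

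Second, are the cells fit enough to grow? P. aeruginosa products can injure S. aureus and favour slow, small colonies, which high-salt agar may recover less well. Water adds some stress too. However, we wash away most soluble products, dilute and plate immediately, and S. aureus tolerates both salt and brief water exposure well. This might exaggerate the gap somewhat, and reading plates again at 48 hours would pick up slow colonies, but it is unlikely to explain two logs. Real suppression through respiratory inhibitors, staphylolytic protease and iron competition is just what we expect in aerobic broth.

So we can conclude that S. aureus fares badly in the shared biofilm, with about 99% fewer recoverable CFU than alone, while P. aeruginosa is essentially unaffected. Matching each species' inoculum rules out simple dilution. S. aureus persists, at roughly 0.1% of the recovered population. This applies to attached cells at 24 hours under these conditions, and does not distinguish killing from reduced growth, poorer attachment or detachment.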